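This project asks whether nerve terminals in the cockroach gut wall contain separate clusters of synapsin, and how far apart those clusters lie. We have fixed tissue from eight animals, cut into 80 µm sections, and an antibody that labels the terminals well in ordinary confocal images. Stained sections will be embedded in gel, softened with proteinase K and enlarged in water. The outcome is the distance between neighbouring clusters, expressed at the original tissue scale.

**Rationale.** We will apply both antibodies twice, with the second round between digestion and expansion. A single round risks missing faint clusters and overstating their spacing, because processing removes fluorescence and threefold swelling dilutes the remainder 27-fold. Digested tissue can still bind antibodies, possibly through surviving epitopes or retained primary fragments. We will reserve at least four extra days.

**Preparation.**

1. We will stain for synapsin and nuclei, keeping one section per animal unexpanded.
2. The others will be anchored overnight in 0.1 mg/ml Acryloyl-X, polymerized for 2–2.5 hours at 37 °C, and digested overnight in 8 U/ml proteinase K at room temperature.
3. After PBS washes, we will repeat the original primary incubation, using anti-synapsin at 1:50 in PBS with 0.2% Triton X-100 and 2% goat serum for two days at 4 °C.
4. After washing, we will reapply the CF488A secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C.
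5. Washed gels will receive six 15-minute water changes.

**Measurement.** Each specimen's expansion factor E will be its mean expanded nuclear diameter divided by the unexpanded mean, using ten nuclei of one cell type per section. Distances will be divided by E. We will check distortion by aligning before and after images of one nucleus with a similarity transform, then mapping residual deformation with a B-spline transform. We will also inspect labelling across depth.

**Validation.** Support for restaining is qualitative and comes from honeybee brain. We will first prepare once-stained, fully restained, secondary-only restained and never-primary gels from one animal. Background-subtracted mean intensities, taken at matched settings and depths, will be multiplied by E³. A gain over secondary alone would suggest that fresh primary contributes. We will drop the second round if it adds only background or one round already suffices.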